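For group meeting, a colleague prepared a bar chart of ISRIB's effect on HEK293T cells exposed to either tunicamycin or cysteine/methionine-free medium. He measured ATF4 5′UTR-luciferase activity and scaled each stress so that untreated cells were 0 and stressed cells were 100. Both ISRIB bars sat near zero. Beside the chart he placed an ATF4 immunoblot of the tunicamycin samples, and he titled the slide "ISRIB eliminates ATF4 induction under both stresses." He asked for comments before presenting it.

The title is supported for tunicamycin only. Without cysteine and methionine, ISRIB can flatten the reporter yet leave an intermediate ATF4 band, and a blot of ER-stressed cells cannot reveal that. Scaling both responses to 100 also hides how much weaker reporter induction tends to be during starvation.

He should first replot the readings as fold change over untreated cells. More importantly, he should repeat all three conditions with and without ISRIB, collecting immunoblot and luciferase samples at a single time. Each stress then gets two inhibition values, one per assay, from (S − I)/(S − U). The letters stand for stress alone (S), stress with inhibitor (I), and no stress (U). Any value whose denominator approaches the replicate spread should be marked unreliable.

The new title should follow the protein result, which will probably show partial inhibition under starvation. He should avoid assigning a mechanism. Limited luciferase synthesis, ATF4 transcription and protein turnover are all candidates, and the sparse evidence so far does not exclude sampling time, which his simultaneous harvest will address.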